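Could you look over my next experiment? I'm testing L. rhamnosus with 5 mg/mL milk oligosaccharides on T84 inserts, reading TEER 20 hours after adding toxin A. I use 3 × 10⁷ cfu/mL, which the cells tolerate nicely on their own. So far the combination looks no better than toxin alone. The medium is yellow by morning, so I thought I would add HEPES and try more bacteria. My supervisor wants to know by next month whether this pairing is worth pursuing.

Drop to about 10⁵ cfu/mL and titrate around that with toxin present, leaving your buffer as it is. The bacteria multiply overnight, and synergy that is strong at a small inoculum can be gone above 10⁷. Your tolerance check does not clear the present dose, because too many bacteria may lower TEER only during challenge. Yellow medium does not identify the problem either. Protective cultures can reach pH 5, and extra buffering might weaken the effect.

1. Calibrate your toxin batch to leave roughly 20% of baseline TEER at readout.
2. Check that your oligosaccharides give less than 10% protection alone, and reduce them if necessary.
3. Wash the bacteria well, since carried-over MRS protects against toxin A.
4. Prepare 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸ cfu/mL, each with and without oligosaccharides. Keep both series, because bacteria alone can point you to a much higher dose.
5. Read baseline TEER and put treatments directly on the cells two hours before toxin. Include challenged inserts with plain medium, oligosaccharides only, and 20% MRS.
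6. At 20 hours, calculate R as final divided by baseline TEER. Percent protection is 100 × (R_test − R_toxin)/(R_MRS − R_toxin).
7. At each inoculum, subtract both single-treatment protections from the combination's. Take the largest remainder, widening the range if it sits at either end.
8. Repeat with fresh cultures, recording final counts, pH and epithelial viability. Add killed bacteria with oligosaccharides, live bacteria with lactose, and medium matched for pH with lactic acid. These should not protect if the effect requires the live pairing.

The evidence for 10⁵ comes mainly from one strain on one cell line, so trust your own curve. Some pairings fail, but you cannot judge yours until you have tried the lower doses.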